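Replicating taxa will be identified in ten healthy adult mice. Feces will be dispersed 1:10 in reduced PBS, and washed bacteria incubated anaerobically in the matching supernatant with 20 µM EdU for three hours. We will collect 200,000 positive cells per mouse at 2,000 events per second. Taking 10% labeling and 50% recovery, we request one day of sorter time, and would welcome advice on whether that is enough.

Your arithmetic gives under six hours, but it rests on cells being productive in a liquid whose food value is untested. Organisms can survive in such surroundings while doing almost nothing. Erwinia bacteria in yeast paste repel fly larvae on nutrient agar but not on plain agar, probably because they need a fresh supply of nutrients to make the deterrent.

Your supernatant is the equivalent of that bare plate. Feces diluted tenfold give a fluid in which essentially no cells label in three hours, probably because it cannot sustain DNA synthesis. The 10% figure is therefore far too hopeful, and extra days would collect mostly background events.

Please revise the incubation to use supernatant mixed 1:1 with reduced BHI containing hemin, where labeling is close to that in pure broth. Pilot it on this cohort, with a pure-broth tube and a clicked no-EdU control. Then divide the target count by the product of the background-corrected fraction, event rate and recovery, and book that time. The aim should also promise taxa with replication potential in this medium, since it cannot establish which were replicating in the gut.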